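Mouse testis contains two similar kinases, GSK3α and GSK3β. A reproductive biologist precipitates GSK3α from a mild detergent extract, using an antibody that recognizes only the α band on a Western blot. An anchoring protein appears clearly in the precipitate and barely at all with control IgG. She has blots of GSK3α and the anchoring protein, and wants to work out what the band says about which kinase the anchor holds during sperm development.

Repeat the pulldown from GSK3α-knockout testis, and probe it for GSK3β as well as the anchor. The reason follows from the routes by which the anchor reaches the beads. As rough bookkeeping, write:

Anchor recovered = background + (a × A) + (b × B).

Here A and B are the amounts of anchor associated with α and β, while a and b are the fractions of those complexes captured.

Control IgG estimates only the background. Crediting everything else to α assumes that b × B is zero. The Western blot cannot justify this, because it tests denatured protein, whereas b describes capture in native extract. Each step addresses part of that gap.

1. Identify what could contribute to the last term. Compare the antibody's target region across relatives, and obtain a selective detection antibody for β.
2. Probe input, IgG and precipitate for the anchor and both kinases, on duplicate membranes if necessary. Look for β even if its input band is undetectable, since beads concentrate what they capture.
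3. Set A to zero by processing knockout tissue identically. In wild-type tissue, β might arrive in a shared complex with α. A knockdown leaves that route partly open.
4. Compare the inputs. The anchor must still be present, and any rise in β could make the last term larger than it normally is.
5. Read the knockout precipitate. If β and the anchor both fall to background, anchor recovery depends on α. If both exceed IgG, the antibody captures β, which may carry the anchor. That does not show that A is zero in normal tissue, so report the isoform as unresolved.
6. Resolve it with another antibody validated by knockout pulldown, or with separately tagged kinases at comparable expression. Check by precipitating the anchor and blotting for each.

Interpret the outcome qualitatively. Deleting α can change B, so subtracting the knockout band from the wild-type band does not give α's share.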